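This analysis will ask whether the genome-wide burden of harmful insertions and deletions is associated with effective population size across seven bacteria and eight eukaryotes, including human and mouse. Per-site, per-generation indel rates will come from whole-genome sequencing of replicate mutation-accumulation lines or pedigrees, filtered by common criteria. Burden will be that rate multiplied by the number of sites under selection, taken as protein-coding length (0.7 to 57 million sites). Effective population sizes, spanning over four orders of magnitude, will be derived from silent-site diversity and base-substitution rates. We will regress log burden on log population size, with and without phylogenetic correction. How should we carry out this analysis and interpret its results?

Coding length is a natural measure of the selected genome in bacteria, where most DNA encodes protein. It relies on functional noncoding DNA being scarce, which is untrue of mammals: roughly 1% of their genome is coding, against perhaps 5 to 10% under constraint. Their burden could therefore be understated by up to about one log unit, compared with very little in bacteria. Across four or more log units of population size, that shifts the slope by roughly 0.2. However, the undercount is greatest in species with small populations and high burdens, so correcting it would steepen a negative relationship. It would not explain one away.

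Estimating population size from silent diversity assumes nearly neutral sites in a well-mixed population. Codon selection and population structure make this less exact in microbes, but severalfold errors are small against a range exceeding ten-thousandfold. The estimate also divides by a substitution rate measured in the same material as the indel rate, so shared errors, such as miscounted generations, could induce a negative correlation. These would need to approach an order of magnitude to dominate, whereas they are probably within about twofold.

The analysis can proceed as planned. Population size should be calculated as diversity divided by twice the substitution rate for haploids, or four times for diploids. The log-log relationship should then be fitted by ordinary and phylogenetic least squares, with sensitivity fits using constrained noncoding sites and jointly propagated rate errors. Inspecting bacteria and eukaryotes separately will show how much rests on their single deep split. The likeliest result is a clear negative slope, with mammals carrying the highest burden per generation. If it survives phylogenetic correction, it is consistent with the drift-barrier idea that larger populations select more effectively for fidelity, although it does not establish causation, and the coding-only slope is probably somewhat too shallow.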